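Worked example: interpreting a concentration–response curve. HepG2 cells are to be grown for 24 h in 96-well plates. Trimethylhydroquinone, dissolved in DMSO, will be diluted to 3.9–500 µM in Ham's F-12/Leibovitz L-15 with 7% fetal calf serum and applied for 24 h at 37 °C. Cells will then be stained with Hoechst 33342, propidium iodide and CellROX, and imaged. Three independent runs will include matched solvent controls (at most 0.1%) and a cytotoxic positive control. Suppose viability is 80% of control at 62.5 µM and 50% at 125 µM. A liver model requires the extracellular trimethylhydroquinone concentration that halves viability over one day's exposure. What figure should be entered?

Your curve crosses 50% at 125 µM added compound, so the question is whether that concentration persists. The dilute DMSO should do little, and serum binding and plastic uptake are probably modest for this fairly polar molecule. The medium matters much more. Dissolved oxygen, near-neutral pH, warmth and the iron and copper in F-12 all favour oxidation of trimethylhydroquinone to trimethylbenzoquinone, generating superoxide and peroxide. The quinone is itself reactive and can evaporate from unsealed wells.

For 125 µM to approximate exposure, the parent would need a half-life of about a day or more. Minutes to hours is a more plausible rough range. Cells can reduce some quinone back, but that sustains redox cycling without ensuring a steady parent concentration. Neither control would reveal this.

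You cannot enter a parent concentration from these data. Record 125 µM only as the nominal half-effect dose for trimethylhydroquinone plus its oxidation products. Average parent exposure was probably far lower, and even that value would misattribute toxicity caused by the products. Measure parent and quinone over 24 hours in promptly stabilised medium samples, test the quinone alone and the parent with catalase, and model the conversion explicitly.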